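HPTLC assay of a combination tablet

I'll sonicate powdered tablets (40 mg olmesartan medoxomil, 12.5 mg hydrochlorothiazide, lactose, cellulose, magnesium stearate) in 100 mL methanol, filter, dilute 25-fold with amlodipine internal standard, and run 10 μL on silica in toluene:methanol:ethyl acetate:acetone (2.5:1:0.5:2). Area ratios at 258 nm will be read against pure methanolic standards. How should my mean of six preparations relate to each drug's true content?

Taking one tablet's worth of powder, the extract contains 0.4 mg/mL olmesartan medoxomil and 0.125 mg/mL hydrochlorothiazide. Both concentrations are well within their solubility in methanol, so sonicating a fine powder should extract essentially everything. After the 25-fold dilution, 10 μL delivers 160 ng and 50 ng respectively. These are reasonable loads for densitometry, and both drugs absorb well at 258 nm.

The main question is whether pure standards are a fair comparison for a tablet extract. To bias the result, an excipient would have to retain drug, absorb at the position of a measured band, or distort the chromatography. Cellulose is insoluble and is filtered off, with little tendency to hold either drug in so much methanol. Some lactose dissolves, but it stays at or near the origin in this mobile phase and has practically no absorbance at 258 nm. Magnesium stearate is a minor, poorly soluble ingredient that also lacks a useful chromophore. Even the volume of undissolved powder, roughly 0.1 to 0.2 mL in 100 mL, is negligible. The drug bands should therefore behave like those of the standards.

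Amlodipine, at the same concentration in samples and standards, compensates for variation in the volume applied. Reading each ratio against a calibration curve that brackets the sample also accommodates the curvature usual in densitometry. What remains is mainly random error from weighing, dilution, development and scanning. As a rough estimate, individual preparations will scatter by 1 to 3%, giving a standard error of around 1% or less for six.

Your means should therefore match the true contents to within about 2%, with no appreciable bias in either direction. For tablets containing exactly the labelled amounts, expect roughly 39 to 41 mg of olmesartan medoxomil and 12.2 to 12.8 mg of hydrochlorothiazide.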